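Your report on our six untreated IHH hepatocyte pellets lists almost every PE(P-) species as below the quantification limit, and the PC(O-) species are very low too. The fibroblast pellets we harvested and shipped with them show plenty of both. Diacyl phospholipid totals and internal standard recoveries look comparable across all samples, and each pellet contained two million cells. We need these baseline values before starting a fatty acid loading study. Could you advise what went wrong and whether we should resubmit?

Most likely nothing went wrong. The IHH line lacks PEX7, which imports alkyl-DHAP synthase into peroxisomes, so it makes very little ether lipid. Comparable diacyl totals and recoveries argue against insufficient material or failed extraction, and the fibroblasts make shipping damage unlikely. PC(O-) also resists the acid cleavage that destroys plasmalogens, so low levels of both point to biology.

Resubmitting identical pellets would probably give the same result. You can use these as your baseline, reported as below the quantification limit rather than zero, but loading responses may not reflect normal hepatocytes. To confirm the defect in your stock, look for diffuse peroxisomal thiolase staining with punctate catalase.

If ether lipids are a key endpoint, use control fibroblasts. HepG2 can also be very low in plasmalogens, so measure your stock against fibroblasts before choosing it. If you keep IHH, send one pilot pellet of about ten million cells for targeted analysis first. A parallel culture given 20 µM hexadecylglycerol for 48 hours would show whether they can make plasmalogens when the peroxisomal steps are bypassed.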